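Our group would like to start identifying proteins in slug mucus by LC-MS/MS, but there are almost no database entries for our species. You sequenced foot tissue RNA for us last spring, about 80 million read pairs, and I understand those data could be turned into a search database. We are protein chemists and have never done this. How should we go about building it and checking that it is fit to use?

Assemble the reads into transcripts, translate those into proteins, and test the resulting FASTA against a pilot mucus digest. Eighty million pairs is ample. Assembly is the only heavy computing, typically a day or two on a server with 16 to 32 cores and about 128 GB of memory, or you can use Galaxy.

Trim with fastp and assemble with Trinity, specifying strandedness if applicable. Predict proteins with TransDecoder, lowering the minimum length from 100 to about 50 residues and using Pfam and mollusc homology hits as supporting evidence. Keep partial proteins and those without hits, since many mucus proteins are novel. Remove redundancy with CD-HIT at 100% identity, append common contaminants, and let your search engine generate decoys. Keep the transcript-to-gene map for grouping isoforms, and annotate with InterProScan and SignalP.

For the assembly, look for at least 80% of reads mapping back and roughly 80% or more complete metazoan genes in BUSCO, which checks for conserved genes. A single tissue can score somewhat lower and still serve well.

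The pilot matters more. Search it in FragPipe or MaxQuant at 1% peptide and protein FDR, and expect secreted proteins, such as lectins, supported by several peptides. Then sequence the good unmatched spectra de novo. Many confident peptides absent from your database suggest gaps, so search a six-frame translation of the assembly to recover missed coding regions. If they are still absent, the proteins may come from the mantle or a pedal gland missed in dissection, and that tissue would need sequencing. Trail mucus is therefore your best starting material.

Expect mucins to be underrepresented, because their repeats assemble badly and heavy glycosylation hides their peptides. Strong denaturation, reduction and S-Trap or SP3 cleanup help with the gel, and a second protease improves coverage. Collect from slugs kept off food for a day or two on clean surfaces to limit dietary proteins.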